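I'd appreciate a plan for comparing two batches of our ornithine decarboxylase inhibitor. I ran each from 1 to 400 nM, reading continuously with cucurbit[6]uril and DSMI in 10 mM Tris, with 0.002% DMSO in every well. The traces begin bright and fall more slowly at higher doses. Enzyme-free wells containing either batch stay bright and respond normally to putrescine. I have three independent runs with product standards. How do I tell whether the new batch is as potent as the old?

You can use the traces you have. DMSO spoils this readout when there is enough to compete with DSMI for cucurbit[6]uril, halving the signal at around 0.056%. Your 0.002% is below the approximate working limit of 0.005%, and your bright, responsive controls agree, so no extra dilution is needed.

Convert the initial slopes to rates with your standards, normalise to vehicle, and fit an IC50 for each batch in each run. Average the log ratios of new to old, calculate a confidence interval, and compare it with the difference you would accept.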